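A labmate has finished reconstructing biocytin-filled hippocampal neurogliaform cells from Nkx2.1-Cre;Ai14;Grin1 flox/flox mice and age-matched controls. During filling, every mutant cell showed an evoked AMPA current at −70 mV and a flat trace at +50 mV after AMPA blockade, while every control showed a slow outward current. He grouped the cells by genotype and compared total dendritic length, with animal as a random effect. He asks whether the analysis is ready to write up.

Yes, the comparison can stand. Grouping by genotype misleads when many labeled cells keep their receptors, as with Htr3A-Cre, where about half of neurogliaform cells retain control-range NMDA/AMPA ratios and only a quarter lose the current entirely. Such crosses need cell-by-cell sorting, with escapers serving as internal controls.

Here, every mutant cell had a working synaptic input and no NMDA response, consistent with the near-complete loss expected from Nkx2.1-Cre. There are no escapers to separate. He should keep the mutant cells together and report the difference in dendritic length with its confidence interval.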